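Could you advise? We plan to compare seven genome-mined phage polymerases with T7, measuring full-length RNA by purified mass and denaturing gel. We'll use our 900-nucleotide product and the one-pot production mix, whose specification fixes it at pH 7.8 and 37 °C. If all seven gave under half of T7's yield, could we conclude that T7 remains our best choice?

Truncated transcripts often inflate yields, but your gel accounts for those.

What catches my eye is that diverse candidates share a single setting. Gentle trimming of sequencing reads, for instance, suits some gene-assembly programs but handicaps another, probably through leftover errors. Likewise, a phage polymerase peaking near pH 6.5 can look two to six times weaker in ordinary T7 buffer.

That causes a wrong choice only if you could later use the enzyme at its preferred setting. Your specification rules this out, so output at pH 7.8 is exactly what you need to know. Screen in the production mix as planned, rank by total mass multiplied by full-length fraction, and if the result is as you suppose, keep T7.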